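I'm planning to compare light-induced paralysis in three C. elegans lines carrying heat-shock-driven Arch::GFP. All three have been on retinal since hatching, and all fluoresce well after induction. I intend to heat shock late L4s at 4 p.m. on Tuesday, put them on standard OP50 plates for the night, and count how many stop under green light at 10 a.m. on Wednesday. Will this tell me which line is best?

Preloading worms with retinal is the usual approach, but the supply would fail before your Arch is ready. Free retinal apparently runs short within about 6 hours, while Arch needs about 12, so all three lines would probably look inactive. Instead, recover them in the dark at 20°C on bacteria containing 500 µM all-trans-retinal until Wednesday's test. If you need standard plates, transfer 24 hours after induction, since loaded Arch lasts at least another day. These timings have limited support, so check them with continuously fed and never-fed controls.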